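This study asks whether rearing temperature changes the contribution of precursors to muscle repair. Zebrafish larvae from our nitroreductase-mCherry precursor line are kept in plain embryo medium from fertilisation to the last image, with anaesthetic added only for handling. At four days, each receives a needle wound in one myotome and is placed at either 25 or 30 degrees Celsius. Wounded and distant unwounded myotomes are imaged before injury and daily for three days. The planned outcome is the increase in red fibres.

Interpretation of the label. When nitroreductase-mCherry cells are ablated and the muscle is then wounded, injured fibres can turn red briefly, probably by taking up protein released from the dying cells. Such fibres have to be removed from lineage counts. These larvae receive no metronidazole, so the transgene acts simply as a lineage label and there is no ablation to supply that protein. We will read newly red fibres as precursor contribution in the usual way, without an uptake exclusion.

The analysis will proceed as follows.

1. We will confirm that stacks share the same acquisition settings and cover the full depth of each myotome. Larvae that died or were wounded in the wrong myotome will be omitted and listed by group.

2. Files will be coded so that the scorer does not know the temperature. One intensity threshold will be fixed before scoring begins.

3. The scorer will count elongated red fibres in each myotome at each time point, checking adjacent slices so that no fibre is counted twice. Mononucleate cells will not enter this count.

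4. For each myotome, we will subtract the count before injury from each later count. This removes label acquired during earlier development.

5. For each larva, we will subtract the gain in the unwounded myotome from the gain in the wounded one. This allows for ordinary growth, which also depends on temperature.

6. The primary comparison will be this net gain at two days, with the larva as the unit of analysis. A linear model will include temperature, clutch and initial wound size, since larger wounds heal more slowly.

7. We will report the difference between temperatures with its 95% confidence interval and plot all three days, to help distinguish a delay from a sustained reduction.

A higher net gain will be taken as a greater contribution of labelled precursors to repair at that time.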